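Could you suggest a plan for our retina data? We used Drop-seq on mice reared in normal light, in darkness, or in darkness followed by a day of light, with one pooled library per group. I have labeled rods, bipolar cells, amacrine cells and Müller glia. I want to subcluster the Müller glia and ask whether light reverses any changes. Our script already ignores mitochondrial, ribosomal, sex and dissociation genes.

Before extracting the glia, compare libraries pairwise within all four cell types. A few unrelated genes shifting over twofold the same way everywhere suggest a library artifact, which could masquerade as a light response. Remove them from the variable features, sparing coherent programs.

Also remove Cmss1, Cdk8, Gm42418 and Malat1. The first two look innocuous and pass your filters, yet can climb library-wide in mouse droplet data. That evidence is observational, so check clusters with and without them. Rearing could also affect every cell type, so confirm with replicate libraries.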